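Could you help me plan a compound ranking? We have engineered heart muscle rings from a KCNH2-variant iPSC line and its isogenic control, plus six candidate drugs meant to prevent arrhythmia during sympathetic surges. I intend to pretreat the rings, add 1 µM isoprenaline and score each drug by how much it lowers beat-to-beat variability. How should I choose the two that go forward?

Rank the drugs on rings fused to variant-carrying sympathetic organoids. KCNH2 variants can make the neurons themselves hyperactive. Isoprenaline bypasses them and may steady the rhythm, leaving nothing to rescue.

After six weeks of coculture, add 100 nM atropine to block cholinergic effects, then 30 µM nicotine to activate the neurons. Compare the standard deviation of interbeat intervals in the first 30 seconds with baseline, and advance the drugs that best limit its rise. Propranolol may fail as a positive control. Few variants have been examined, so first confirm that vehicle-treated mutants become irregular.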